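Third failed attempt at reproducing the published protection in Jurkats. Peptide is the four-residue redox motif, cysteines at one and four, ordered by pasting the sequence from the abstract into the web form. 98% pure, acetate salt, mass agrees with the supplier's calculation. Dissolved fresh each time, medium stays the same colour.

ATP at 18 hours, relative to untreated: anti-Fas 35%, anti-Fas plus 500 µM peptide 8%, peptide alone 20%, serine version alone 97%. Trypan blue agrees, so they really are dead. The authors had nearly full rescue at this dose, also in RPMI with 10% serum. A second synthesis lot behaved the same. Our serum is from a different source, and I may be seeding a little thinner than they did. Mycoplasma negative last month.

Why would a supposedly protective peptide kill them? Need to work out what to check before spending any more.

Most likely your peptide has free ends and the authors' was capped. A short peptide with terminal cysteines can protect when N-acetylated and C-amidated, yet kill cells when uncapped. Abstracts often omit caps, and a pasted sequence normally gets you free ends. The mass only confirms what you ordered. Compare your certificate with their full methods: H- and -OH mean free, while Ac- and -NH2 mean capped.

That fits the harmless serine version and the matching second lot. The mechanism is uncertain, but you are adding 1 mM thiol, and a neighbouring free amine may speed its oxidation, generating peroxide. Thin seeding and different serum could contribute, because cells and serum both clear peroxide, and standard RPMI has no pyruvate to help.

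If your ends are free, reorder both peptides acetylated and amidated. Reduce with dithiothreitol for 30 minutes at 37 °C, at least one mole per mole of disulfide, since oxidation weakens protection. Match carryover in all controls. Titrate peptide alone from 10 to 600 µM, then add doses leaving about 90% viability or more together with anti-Fas.

If the forms are identical, match their density and any medium supplements, and ask for a little of their peptide to test beside yours. To check for peroxide, run peptide alone at 50, 150 and 500 µM, with and without catalase at about 500 U/mL, at your density and theirs. Sodium pyruvate at 1 mM is a cheap substitute. If catalase helps, repeat the anti-Fas experiment with it in every arm. Otherwise, suspect direct toxicity and work below the toxic dose.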